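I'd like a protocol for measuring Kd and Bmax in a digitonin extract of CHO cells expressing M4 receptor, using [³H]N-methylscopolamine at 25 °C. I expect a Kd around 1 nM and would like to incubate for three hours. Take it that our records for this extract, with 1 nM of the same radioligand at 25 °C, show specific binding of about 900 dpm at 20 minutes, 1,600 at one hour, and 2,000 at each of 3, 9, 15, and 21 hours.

Three hours is a sound choice. An early reading misleads when binding is still climbing, or when it passes through a temporary peak before settling lower, as can happen with solubilized muscarinic receptor. Your figures cover the same extract, ligand, and temperature, and they rise to a level that is unchanged from 3 to 21 hours. You can go straight to an ordinary saturation assay.

1. Make about ten radioligand concentrations, evenly spaced on a logarithmic scale from 0.1 to 30 nM. Count a sample of each dilution to establish what you are adding.
2. At each concentration, set up three tubes for total binding and three containing 10 µM atropine for nonspecific binding. Keep the buffer and digitonin concentration as they are in your records.
3. Add the same amount of extract to every tube, choosing a volume in which less than about a tenth of the ligand will be bound. Save some extract for a protein assay.
4. Cap the tubes and incubate for three hours at 25 °C, staggering the additions to match your pace at the columns.
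5. Separate bound from free ligand by gel filtration, treating every tube alike, and count the protein fraction.
6. Subtract nonspecific from total binding. To obtain femtomoles, divide the specific dpm by 2.22 times the specific activity in Ci/mmol.
7. Calculate the free concentration, L, from ligand added minus ligand bound. Fit B = Bmax × L/(Kd + L) by nonlinear regression.
8. Divide Bmax by the milligrams of protein per tube, and summarize your independent replicates as you normally would.

Report Kd and the capacity for this radioligand with their confidence intervals, and state that binding was measured after three hours at 25 °C, the earliest stable time in your records.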